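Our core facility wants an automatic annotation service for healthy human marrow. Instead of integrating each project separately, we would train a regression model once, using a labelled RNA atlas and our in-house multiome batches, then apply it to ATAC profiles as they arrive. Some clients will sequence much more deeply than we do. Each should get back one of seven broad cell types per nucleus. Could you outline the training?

Train on gene activity, with your multiome cells bridging the atlas and the submissions. A fixed peak list is the obvious choice, but peaks misassign broad types more often in healthy human marrow, under partial least squares (PLS) as well as Seurat.

Freeze one gene annotation, one normalization and one counting window for all samples. Gene body plus 2 kb upstream is a reasonable convention.

Code the atlas labels in seven columns, with +1 for membership and −1 otherwise. Fit PLS on atlas RNA, taking seven components as a workable start. Predict scores from the multiome RNA and rescale them as Φ-Space does, without converting them to hard labels. Fit a second PLS model from multiome gene activity to those scores. For each submission, apply that model, rescale, and return the top label.

The advantage is not established at greater depth. When you have two deep multiome batches labelled from RNA, predict each through the other with both inputs and compare per-type errors. Launch with gene activity, and offer peaks only where they consistently match or beat it.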